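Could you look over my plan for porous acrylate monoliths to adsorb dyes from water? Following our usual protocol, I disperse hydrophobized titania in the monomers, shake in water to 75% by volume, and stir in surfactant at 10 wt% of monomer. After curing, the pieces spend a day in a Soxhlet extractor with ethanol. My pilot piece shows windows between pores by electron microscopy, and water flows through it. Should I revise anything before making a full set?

Keep your protocol. Adding surfactant to a finished particle-stabilized emulsion becomes a concern when the dose must be small, as in an implant that cannot be washed. Too little may then get through the particle shells to open the pores, and it is worth adding it in some monomer just before the last of the water. That adjustment has a mixed record across labs and needs checking side by side in any new system.

You use a generous dose and extract it afterward, so that constraint does not apply. Final addition is a reasonable choice at higher doses, and your pilot piece already has the connected structure you need.

Disperse the titania without surfactant, since premixing the two can undermine stability. Shake in all the water, stir in the surfactant as before, then cure and extract. Keep the batch size and mixing conditions consistent. For each batch, image one fracture surface and confirm flow. Run a water blank before measuring dye uptake to check that nothing leaching from the monolith affects your readings.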